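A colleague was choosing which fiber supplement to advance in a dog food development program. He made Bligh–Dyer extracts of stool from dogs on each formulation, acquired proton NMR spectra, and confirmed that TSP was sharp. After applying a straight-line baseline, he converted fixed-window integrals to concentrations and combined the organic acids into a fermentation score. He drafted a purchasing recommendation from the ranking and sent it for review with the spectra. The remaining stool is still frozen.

The recommendation should wait until the integrals behind the score have been checked. Stool extracts can contain broad signals, probably from large molecules, that survive straight-line correction while TSP stays sharp. Every window collects this extra area, so a supplement could win merely by leaving more background.

Begin by plotting all spectra together on the same scale and zooming in on 1–5 ppm. Compare the heights between peaks across formulations. If the traces are flat and agree, the integrals need no repair.

If they separate, the best remedy is to remeasure ultrafiltered fecal water. Wash the glycerol from 3 kDa filters with ten rinses, then centrifuge the samples through them at 4 °C and 14,000 × g for 30 minutes.

If a full rerun costs too much, filter matched portions from every formulation and use them to tune a numerical correction:

1. Take 175 Hz as a provisional search width, and divide by the hertz per point to obtain n.
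2. At every point in each phased spectrum, subtract the lowest original intensity within n points on either side.
3. Average the first sixteenth of the result, which must contain no signals, and subtract that value throughout.
4. Repeat with other widths. Small ones cut into peaks, and large ones leave humps. Apply the single width that best reproduces the filtered baselines to all dogs.
5. Discard the region around water, which this operation widens. Check that the baselines now coincide, integrate again, and compare with the old values to gauge the bias.

Now recalculate the scores, without mixing extracts and filtrates in one ranking, because their recoveries differ. Recommend a supplement only if its lead persists at similar widths and in the filtered portions.

Support for this correction is slight and comes from other species. Confirm the acids driving the score by standard addition before placing the order.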